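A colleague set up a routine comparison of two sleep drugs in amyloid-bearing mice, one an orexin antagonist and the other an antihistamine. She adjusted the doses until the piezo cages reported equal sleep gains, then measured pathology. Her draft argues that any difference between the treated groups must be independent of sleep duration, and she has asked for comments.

The draft has not yet shown equal sleep. Piezo scoring can count sedated wakefulness as sleep, especially under an antihistamine, and vehicle controls cannot cancel an error peculiar to one drug. She should record EEG/EMG in a subset under vehicle and both drugs, on the original doses and schedule, and compare total and NREM sleep between the drugs. The match stands only if the confidence intervals rule out a sizable share of the gain. Meanwhile, her draft must keep sleep duration among the possible causes.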